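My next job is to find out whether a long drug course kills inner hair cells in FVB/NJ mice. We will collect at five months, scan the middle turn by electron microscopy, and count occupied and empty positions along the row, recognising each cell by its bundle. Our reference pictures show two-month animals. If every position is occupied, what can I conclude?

Older surfaces will sit beside younger ones, and a normal difference in form can be mistaken for injury when form is all one sees. Wild-type FVB/NJ cuticular plates can broaden and develop a little knob by about four months, good hearing notwithstanding. I may well see that. If I were diagnosing swelling, I would need five-month controls and sections through the plates.

My tally, though, asks only whether a cell is there. A cell with a broad, knobbed plate counts once, exactly as a cell with a neat one does. Enlargement cannot supply a bundle where a cell has gone.

A complete row would therefore mean no detectable inner hair cell loss in the stretch examined. I will do the ordinary count and report occupied positions as a fraction of all positions for each mouse.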